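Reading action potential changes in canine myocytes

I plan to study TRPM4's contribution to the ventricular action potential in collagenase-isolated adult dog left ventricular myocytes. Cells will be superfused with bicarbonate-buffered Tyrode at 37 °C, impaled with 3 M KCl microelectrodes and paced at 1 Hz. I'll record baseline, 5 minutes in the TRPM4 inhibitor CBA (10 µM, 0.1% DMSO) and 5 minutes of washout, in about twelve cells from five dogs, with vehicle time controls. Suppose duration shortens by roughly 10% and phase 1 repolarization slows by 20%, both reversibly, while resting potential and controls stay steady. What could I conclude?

From the myocyte's side, fifteen minutes of warm superfusion and steady pacing is fairly gentle. Electrode leakage or rundown could shorten its action potential, but neither would reverse on washout while sparing vehicle controls. The drug effect would be real.

The harder question is which channels feel the drug during each beat. In the first milliseconds, calcium is still rising, and canine phase 1 is dominated by the large transient outward potassium current, Ito. TRPM4 reverses near 0 mV, so it could contribute outward current here, but it would need substantial early activation to explain a 20% slowing. On the plateau, its driving force is small or outward. It becomes appreciably inward only during final repolarization, as calcium falls. TRPM4 block could therefore produce your pattern, but modest Ito block would explain the slower phase 1 more readily, and reduced late sodium current would explain the shortening. Partial inhibition of each would suffice, and CBA's selectivity at 10 µM cannot be assumed for these native currents. Such effects would also wash out and leave resting potential unchanged.

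You could conclude that CBA reversibly alters repolarization, but not that TRPM4 contributes 10% of the duration. I think effects on Ito and late sodium current are the likelier explanation. Test CBA on both under voltage clamp, along with L-type calcium current and IKr, using intracellular BAPTA to keep TRPM4 closed. Inhibition that persists would demonstrate off-target action. Attribution to TRPM4 would need clean results there, ideally with loss of the effect after knockdown.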